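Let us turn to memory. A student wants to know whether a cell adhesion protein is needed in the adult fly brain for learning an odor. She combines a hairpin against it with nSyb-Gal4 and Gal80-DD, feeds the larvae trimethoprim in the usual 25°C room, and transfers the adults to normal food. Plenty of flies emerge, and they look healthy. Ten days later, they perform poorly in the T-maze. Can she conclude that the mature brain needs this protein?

The number a fly geneticist would circle is 25°C. Trimethoprim stabilizes the Gal80-DD repressor, but at that temperature a good deal of nSyb-Gal4 activity escapes it. Her hairpin was probably working while the learning circuits were being wired, and a miswired fly can emerge looking perfectly well. The maze cannot tell her when the harm was done.

So what should she do? She keeps the drug, at 1 mM, and raises both knockdown and control-hairpin flies at 18°C, right through the pupal stage. We think the cold weakens Gal4 enough for the repressor to cope. Only at eclosion do they go onto plain food at 25°C.

Then she checks their starting condition. On day 1, climbing should equal that of controls, and so should odor responses and learning. She also examines the neurons for her hairpin's own defect, such as misrouted axons, in larvae and new adults. A blank reporter image is not enough.

This recipe has had little testing across lines, so those checks matter. If her flies start out sound and fail later, she has a case.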